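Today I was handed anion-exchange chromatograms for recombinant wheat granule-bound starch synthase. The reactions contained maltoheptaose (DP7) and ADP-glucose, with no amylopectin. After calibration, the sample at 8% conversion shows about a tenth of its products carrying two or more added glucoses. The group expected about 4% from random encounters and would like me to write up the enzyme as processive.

A twice-extended chain arises either because the enzyme holds on or because a released product is picked up again. At conversion x, the second route contributes roughly rx/2 of the products, where r is their rate relative to the acceptor's. Barley's enzyme speeds up about threefold from DP7 to DP8. The same jump in wheat would explain our entire excess.

So I need to get off that boundary. I will measure relative rates k for each length at equal, subsaturating concentrations, then run DP8 or longer beside maltotriose. Each reaction gets 5 mM acceptor and 7.5 mM ADP-glucose, with samples from early conversion up to donor depletion and none afterward.

My distributive baseline for molar concentrations will be dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), matched to the data by glucose incorporated, with unmeasured rates varied. I will argue for processivity only if the long acceptor's fraction of multiply extended products extrapolates above zero at zero conversion. Even then, the evidence is indirect and specific to that length. Wheat need not share barley's threshold.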